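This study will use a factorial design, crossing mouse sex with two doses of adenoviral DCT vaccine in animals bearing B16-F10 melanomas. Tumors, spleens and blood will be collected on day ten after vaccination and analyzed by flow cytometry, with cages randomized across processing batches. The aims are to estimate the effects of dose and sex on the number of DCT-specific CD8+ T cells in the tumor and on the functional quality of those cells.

Abundance will have two endpoints, tabulated together for each group: tetramer-positive cells per gram, and peptide-induced IFN-γ-positive cells per gram after subtraction of the no-peptide control. Their quotient will not be analyzed. Tetramer detects fewer cells than IFN-γ staining in these tumors, so the quotient would overstate the health of an impaired population. Quality endpoints will be the peptide concentration giving a half-maximal response and, among IFN-γ-positive cells, IFN-γ intensity and TNF-α and CD107a positivity. Each will be referenced to the same animal's spleen and blood, then modeled against dose and sex.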